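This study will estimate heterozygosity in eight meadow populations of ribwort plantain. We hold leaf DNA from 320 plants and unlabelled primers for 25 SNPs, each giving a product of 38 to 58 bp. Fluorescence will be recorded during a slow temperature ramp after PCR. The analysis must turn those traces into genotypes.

The natural first move is to assign each trace to the nearest of three clusters. That could undercount heterozygotes, because even a 5' primer mismatch can handicap one allele and shift the curve toward the other's homozygote.

We will instead screen two dozen diverse plants for extra heterozygote shapes. Where these repeat, we will sequence roughly 500 bp with flanking primers from an atypical heterozygote, a typical one and a homozygote. Assays with variable primer sites will be replaced. The 5' effect is thinly documented, so sequencing will also verify each retained cluster.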